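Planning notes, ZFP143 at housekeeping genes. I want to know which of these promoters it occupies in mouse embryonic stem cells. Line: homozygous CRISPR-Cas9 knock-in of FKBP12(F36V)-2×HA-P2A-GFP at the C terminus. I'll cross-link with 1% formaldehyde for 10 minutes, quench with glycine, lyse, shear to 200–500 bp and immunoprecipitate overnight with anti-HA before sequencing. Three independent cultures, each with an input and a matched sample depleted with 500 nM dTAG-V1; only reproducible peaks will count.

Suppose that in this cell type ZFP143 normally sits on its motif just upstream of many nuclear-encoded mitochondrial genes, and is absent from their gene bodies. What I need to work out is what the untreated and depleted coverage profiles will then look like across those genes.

Your profiles depend on the tagged protein binding where the native one does, so that is the first thing to weigh. The fusion adds roughly 15 kDa, while P2A releases GFP as a separate protein. ZFP143 recognises its motif through a central zinc-finger array, away from the C-terminal tag. To change the pattern, the addition would have to largely disable binding or redirect its sequence preference, and neither is likely from that position. A modest change in stability could alter peak heights or lose weak sites, but expression from the endogenous locus avoids the extra binding caused by overexpression.

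Active housekeeping promoters can also give nonspecific ChIP signal because they are accessible and crowded with proteins. That background is usually small beside the signal from a sequence-specific factor cross-linked at its own motif. Your depleted samples address it well, since nonspecific enrichment should persist when the HA-tagged protein is destroyed.

Incomplete degradation could leave peaks behind, but most of the protein would have to survive for the two profiles to look alike. A responsive fusion is normally largely gone within a few hours at 500 nM, so I would allow that long and confirm the loss by HA blot.

In untreated cells, you should see a sharp peak a few hundred base pairs wide, centred on the motif just upstream of each bound gene's transcription start site. Because the fragments are 200–500 bp long, its shoulder may overlap the start site and first exon without implying binding there. Coverage should then fall to background across the gene body. After depletion, those peaks should collapse towards input, perhaps leaving small remnants at the strongest sites, while gene bodies stay flat. Reproducible, motif-centred peaks that are lost with dTAG-V1 will identify the occupied promoters.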